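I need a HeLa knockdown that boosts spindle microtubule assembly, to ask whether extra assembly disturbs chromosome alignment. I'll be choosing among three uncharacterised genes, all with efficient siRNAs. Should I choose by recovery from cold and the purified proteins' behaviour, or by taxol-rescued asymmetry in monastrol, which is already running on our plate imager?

Your whole experiment depends on pushing a process one particular way, and one of your options only reports that it is upset. Upsets in either direction can sometimes have the same appearance and respond to the same treatment. Choosing by asters, you could remove a protein that supports assembly, then blame misaligned chromosomes on an excess you never created.

Go with your first option. Depleting a promoter can also produce asymmetry that taxol rescues. Nobody knows why, and results differ from lab to lab, so check all three candidates. Give the cells an hour on ice, rewarm, and look for faster recovery of prometaphase spindle volume, using time zero to exclude cold-resistant remnants. Then test whether 1 µM protein suppresses polymerisation where control tubulin assembles. Pick a gene that passes both, and track mitotic EB3 comets before claiming faster plus ends.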